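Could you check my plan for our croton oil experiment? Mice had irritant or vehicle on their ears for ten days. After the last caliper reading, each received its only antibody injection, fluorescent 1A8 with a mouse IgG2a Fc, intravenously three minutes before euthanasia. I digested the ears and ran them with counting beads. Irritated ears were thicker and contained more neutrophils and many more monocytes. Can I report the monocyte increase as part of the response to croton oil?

Yes, you can use the ordinary comparison with vehicle.

This antibody complicates interpretation when it is given repeatedly to deplete neutrophils while inflammation develops. Monocytes can then increase in blood and skin, and the phenotype needs confirming with a regimen shown to leave them steady. Your mice received it once, three minutes before death and after thickness was recorded. That is long enough to label circulating neutrophils, but far too short to build a monocyte infiltrate. You do not need another antibody cohort.

Gate live CD45+ CD11b+ cells, then identify Ly6C-high monocytes and Ly6C-intermediate, Siglec-F-negative neutrophils. Use the injected label to distinguish neutrophils that were inside vessels from those in the tissue. Convert events to cells per ear with your beads, and report irritant-to-vehicle ratios with confidence intervals, treating each mouse as one replicate. Compare thickness between the same groups.

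You can attribute these differences to croton oil treatment. Finding out which cell type drives the swelling would take a separate experiment.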